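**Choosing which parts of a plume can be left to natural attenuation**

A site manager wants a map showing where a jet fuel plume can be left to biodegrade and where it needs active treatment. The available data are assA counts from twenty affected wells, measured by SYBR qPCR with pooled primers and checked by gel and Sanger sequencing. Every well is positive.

A map drawn straight from these counts could withhold treatment where much of the signal is unrelated DNA.

**Cause:** SYBR registers everything the primer pool amplifies. Diverse products of similar size can escape both checks, so the counts may overstate degradation potential.

**Check before mapping:** Measure unaffected wells on the site, and deep-sequence their products alongside those of high and low plume wells, preserving the primer ratios. Cluster filtered reads at about 97% and identify them against a general database. Confirm matches of at least 70% identity and coverage using annotations and a reference tree. Scale each count by target reads over total filtered reads, with unresolved reads counted both ways, purely as a sensitivity test.

**Action:** Mark wells as enriched only if they stay clearly above the similarly scaled background. If target fractions are low or the pattern collapses, retest with primers built on confirmed local sequences. Even verified genes show only potential, so support attenuation with alkylsuccinate measurements. Failure to find either marker does not rule out degradation.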